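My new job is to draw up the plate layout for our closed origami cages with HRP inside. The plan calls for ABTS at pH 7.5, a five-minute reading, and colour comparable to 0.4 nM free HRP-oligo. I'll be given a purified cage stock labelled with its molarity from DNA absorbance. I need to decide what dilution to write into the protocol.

First I must measure what a mole of these cages does against a mole of conjugate in our ABTS buffer. Simply diluting to 0.4 nM could send the reading off scale, since HRP in well-loaded closed cages can turn over about ten times faster under these conditions. I can't just dilute tenfold further, either. Results aren't consistent between labs, some open tubes are much slower than free enzyme, and nobody knows why they differ.

So one plate gets cages from 0.04 to 16 nM, with a point at 0.4. My reference is conjugate plus cages without capture strands, at matching pH, salt and solvent. I'll ask for captureless cages taken through loading and purification too, as real activity there means another cleanup.

I'll keep only blank-subtracted starting slopes that scale with concentration. Cage slope per nM over conjugate slope per nM gives r. Were it 4, I'd need 0.1 nM, and were it 0.5, I'd need 0.8 nM. I'll verify the five-minute colour and write 0.4/r nM into the protocol.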